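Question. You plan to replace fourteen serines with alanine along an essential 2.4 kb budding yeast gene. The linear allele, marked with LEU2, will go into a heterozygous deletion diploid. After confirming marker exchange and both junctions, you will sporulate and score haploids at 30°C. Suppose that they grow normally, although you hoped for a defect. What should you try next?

Model answer. Many separate changes are being delivered into a cell that still holds the original sequence, and only their arrival point is checked. Such changes can be erased individually, probably by recombination or repair using the original as a template. Here the intact homologue could restore some serines without disturbing LEU2 or either junction. That favours normal growth, and if the complete allele is lethal, only incomplete or otherwise rescued haploids will survive.

An allele that has replaced the deletion may therefore still lack mutations. Before trying harsher conditions, sequence the entire gene from haploids of several independent transformants, and treat any restored serine as untested. If sites keep reverting, supply the complete allele with its native promoter on a centromeric plasmid. Recover spores carrying both deletion and plasmid, verify the allele again, and compare with wild type on the same vector.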